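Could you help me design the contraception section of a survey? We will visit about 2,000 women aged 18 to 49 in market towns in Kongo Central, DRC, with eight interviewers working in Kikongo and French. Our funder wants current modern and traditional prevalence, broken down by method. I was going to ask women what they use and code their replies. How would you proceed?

I would follow your question with a description of each method and a direct question about it. At selected sites in DRC, Ghana, Kenya and Nigeria, this raises reported traditional use and usually adds a few points of modern use, occasionally more than ten. Even implant and injectable reports can roughly double. Some labs find no modern gain, so start with a local pilot.

1. Open with, "Between now and the last one month, did you or your partner do anything or try in any way to delay or avoid getting pregnant?" Record everything she volunteers.

2. Describe in detail and ask about every remaining method, modern ones included. Do this even if she denied any use, and allow extra interview time.

3. Keep spontaneous and prompted answers in separate fields, so you can calculate the gain.

4. Sort women into modern-only, traditional-only, concurrent use and nonuse, before and after prompting. Count withdrawal and periodic abstinence as traditional, and lactational amenorrhea and standard days as modern.

5. Apply two counting rules. Most-effective-method coding treats concurrent users as modern only, which favors modern gains. Any-use coding puts them in both groups, and the modern lead can then vanish or reverse.

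6. With consent, look up implant and injectable reports in clinic records. A prompt might bring a long-standing implant to mind, but it might also draw a polite, false yes. Calculate the proportion confirmed separately for prompt-only and spontaneous reports. Similar proportions point to real missed use of those two methods. A much lower proportion for prompt-only reports suggests overreporting, though covert use may be harder to confirm.

Since your funder wants traditional prevalence too, a small modern gain alone would not justify dropping the prompts. If there is a modern gain and it survives the checks, prompt for every method in the main survey and publish both estimates, without presenting the prompted one as the true value.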